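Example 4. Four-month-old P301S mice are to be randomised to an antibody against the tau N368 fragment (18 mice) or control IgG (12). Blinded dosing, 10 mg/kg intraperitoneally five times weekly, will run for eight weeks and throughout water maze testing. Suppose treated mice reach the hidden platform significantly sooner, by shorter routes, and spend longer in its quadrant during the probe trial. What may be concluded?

The water tests movement as well as memory, and P301S mice develop motor impairment with age, so an antibody that preserved swimming ability could shorten escape times without improving learning. For that to explain your result, however, the advantage would have to lie mainly in speed. Faster swimming alone does not produce shorter routes or a preference for the correct quadrant once the platform is removed. Severe weakness or floating in the controls could distort those measures too, but that would be conspicuous in the tracking records. With all three measures agreeing, speed is an unlikely explanation.

The injections also do more than deliver a binding site. Five intraperitoneal doses a week bring restraint stress, vehicle and a substantial immunoglobulin load, which can engage Fc receptors, and dosing continues during testing. Your controls receive the same handling and IgG dose under blinding, however, so these effects are shared. To create the difference, the control preparation would have to be selectively harmful, for example through appreciable endotoxin or aggregates, enough to impair navigation. Nothing here suggests that, and it is unlikely with ordinarily matched antibody preparations suitable for animal use.

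You may conclude that the anti-tau N368 antibody improved spatial learning and memory in the water maze, relative to control IgG, in P301S mice treated from four to about six months of age. Randomisation supports attributing the benefit to treatment, and the unequal group sizes do not bias that comparison. Report swim speeds alongside the results. The behavioural data alone do not show that the fragment was cleared, that neurodegeneration slowed or that performance returned to wild-type levels. Because dosing continued through testing, they also leave open whether the benefit persists after treatment stops.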